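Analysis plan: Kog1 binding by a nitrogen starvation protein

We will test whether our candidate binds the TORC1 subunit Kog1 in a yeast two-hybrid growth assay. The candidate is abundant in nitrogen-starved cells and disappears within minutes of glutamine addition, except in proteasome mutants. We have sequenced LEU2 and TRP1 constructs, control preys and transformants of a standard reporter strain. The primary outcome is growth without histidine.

The prey disappears upon feeding, and assay plates feed cells, so degradation could conceal binding. Selection and growth-control agar will therefore contain the proteasome inhibitor MG-132 at 75 µM, with 0.5% DMSO and 0.003% SDS for uptake. Matching plates will omit only MG-132. We will avoid rapamycin, which perturbs our bait and arrests growth at stabilizing doses.

After three days at 30°C, a positive must outgrow the negative control under selection while matching it on −Leu/−Trp. Because this recipe has little validation, negatives will require an immunoblot confirming prey accumulation.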